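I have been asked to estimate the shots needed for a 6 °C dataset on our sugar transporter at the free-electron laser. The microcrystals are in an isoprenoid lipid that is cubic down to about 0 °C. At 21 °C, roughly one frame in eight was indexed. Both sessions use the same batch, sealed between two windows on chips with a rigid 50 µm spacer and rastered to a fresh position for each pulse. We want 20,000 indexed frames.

Should cooling change my yield? It can when cubic phase is extruded as a free stream, because the stiffer material widens and gathers into lumps under the pulses. The longer path then gives more hits and more overlaps. Our sample, however, sits between windows, and the spacer sets its thickness at both temperatures. With the same batch, each pulse should meet the same average number of crystals. I will carry the warm yield over as usual: 20,000 multiplied by eight is 160,000 shots, plus our normal allowance for bad chips.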